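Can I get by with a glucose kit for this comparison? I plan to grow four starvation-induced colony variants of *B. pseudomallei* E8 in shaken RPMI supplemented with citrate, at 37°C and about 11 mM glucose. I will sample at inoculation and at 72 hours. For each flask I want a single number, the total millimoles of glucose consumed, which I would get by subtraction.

Your subtraction will work, and the reason is the 72-hour endpoint.

Earlier in such a culture, a glucose kit would exaggerate consumption. Gluconate builds up in the medium as glucose falls, reaching something like 30–90% of the starting glucose depending on the variant. Anyone who wanted an early rate, or a total at 16 hours, would have to measure both compounds and follow their combined molar concentration.

That buildup is temporary, though. In starvation-induced variants grown your way, gluconate is gone by 30–60 hours. When you take your final sample, there will be none left to count, so including it would give the same answer. Differences in how high it rose along the way have no effect on the final total.

Subtract the final glucose concentration from the initial one, both in mmol per litre, and multiply by the culture volume in litres, allowing for evaporation as you would in any long incubation. Go ahead with the kit, and report the result as total glucose consumed over 72 hours.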